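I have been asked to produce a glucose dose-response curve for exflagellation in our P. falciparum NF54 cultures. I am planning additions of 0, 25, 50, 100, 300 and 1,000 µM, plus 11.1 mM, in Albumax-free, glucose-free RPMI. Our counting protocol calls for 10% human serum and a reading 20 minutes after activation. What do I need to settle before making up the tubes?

Each count comes from males responding to all the glucose around them, whether I pipetted it in or it arrived with a supplement. Human serum runs at about 5 mM, so our protocol would put my zero near 500 µM. The response is half-maximal around 100 µM and levels off around 300 µM. I would be drawing a flat line.

My first impulse is to omit the serum. But NF54 without serum or Albumax exflagellates very unevenly from one experiment to the next, even in high glucose, and I would lose the dependable plateau that anchors the curve.

With 0.1% serum I get both ends: a full response in ample glucose and nothing when none is added. The background is an estimated 5 µM, which I will note beside the axis.

I also want a sample of the same culture in glucose and 10% serum to define full exflagellation. I will score only centres, because deprived males still round up. Every wash and activation medium in the series gets 10 µL serum per 10 mL.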